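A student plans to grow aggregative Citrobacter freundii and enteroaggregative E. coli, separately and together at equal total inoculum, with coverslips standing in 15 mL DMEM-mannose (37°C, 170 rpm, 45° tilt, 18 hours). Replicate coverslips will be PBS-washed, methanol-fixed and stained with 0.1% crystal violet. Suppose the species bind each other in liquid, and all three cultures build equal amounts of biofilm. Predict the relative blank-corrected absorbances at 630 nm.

Crystal violet reports the cells and matrix that remain on a coverslip after washing. The three cultures share the same total inoculum, medium, surface and processing, and the blank removes dye retained by the coverslip itself. Reading at 630 nm, away from the peak near 590 nm, reduces all signals by the same factor. Equal biofilms should therefore read alike unless something adds stainable material, or changes staining, in one culture particularly.

The clearest candidate is coaggregation. Mixed clumps sink faster than single cells and could land on a tilted coverslip, an error that neither the blank nor the monocultures would fully cancel. To matter, however, the deposit would have to be a substantial fraction of the biofilm and survive washing. Small clumps settle at roughly micrometres to tens of micrometres per second, whereas shaking at 170 rpm moves the liquid at centimetres per second. Most clumps will stay suspended, and the largest will tend to collect at the bottom of the vessel. The PBS wash also removes loose material before methanol can fix it in place. Clumps attached firmly enough to withstand both shaking and washing are reasonably counted as biofilm, which is equal here by assumption.

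A second difference is that the species may bind somewhat different amounts of dye per unit biomass. Both are similarly sized enterobacteria with negatively charged surfaces, however, and the stain is broadly nonspecific. Differences in matrix could cause a modest offset, but nothing given suggests a large one, and the mixture would tend to fall between the two monocultures.

The blank-corrected absorbances should thus be approximately equal, about 1:1:1 for C. freundii, E. coli and the mixture. Binding between the species in liquid will not by itself raise the mixed culture's reading.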